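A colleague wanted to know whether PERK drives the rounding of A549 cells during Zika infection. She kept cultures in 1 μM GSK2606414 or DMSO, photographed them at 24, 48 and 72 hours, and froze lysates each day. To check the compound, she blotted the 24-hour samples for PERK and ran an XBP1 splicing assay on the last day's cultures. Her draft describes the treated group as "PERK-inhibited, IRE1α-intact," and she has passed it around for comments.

The label "IRE1α-intact" is unsupported. In this system, expect the drug to spare IRE1α phosphorylation at 24 hours but partly lower it at 48 and 72. Late XBP1 splicing cannot reveal this, because splicing fades while the sensor stays phosphorylated. She should blot every day's lysates for PERK, phospho-IRE1α and total IRE1α, then compare the phospho-to-total ratio with that day's DMSO control. Evidence for this effect is limited, so her own replicates should decide. Wherever both sensors fall, the draft should say so. A lower dose may well fail to separate them.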